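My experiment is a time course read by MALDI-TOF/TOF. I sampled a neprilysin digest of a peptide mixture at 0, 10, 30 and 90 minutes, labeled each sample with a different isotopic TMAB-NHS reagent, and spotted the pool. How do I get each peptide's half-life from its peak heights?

Before fitting any decay curves, remove every peptide containing Tyr, His or Cys. Reagent impurities can iodinate the first two and cyanylate the third, and because each time point has its own tag preparation, uneven losses can pass for digestion. Search for iodination (+125.897 and +251.793 Da) and cyanylation (+24.995 Da), but drop the unmodified peptides even if you find neither, since side products can escape detection. Fit the remainder relative to time zero. Restore excluded peptides only if identical untreated aliquots labeled with every tag give equal peaks and negligible side products.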